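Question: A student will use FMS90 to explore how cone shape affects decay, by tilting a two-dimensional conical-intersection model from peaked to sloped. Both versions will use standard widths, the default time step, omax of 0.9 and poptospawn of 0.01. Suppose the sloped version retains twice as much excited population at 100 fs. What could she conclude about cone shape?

Model answer: Both calculations rely on an extreme value of a cutoff that screens candidates from two sides. Easing one side of such a screen hardens the other, and the resulting losses needn't be equal in different systems.

Here children need a parent overlap above 0.9, so useful spawns can be refused and either cone may retain too much population. Tilting may also change how many qualify. She could therefore mistake a difference in rejected spawns for an effect of shape, and cannot yet trust the factor of two.

FMS90 uses omax as the minimum parent-child overlap at spawning and as the maximum overlap with existing functions after back-propagation. High values slow transfer through the former, and values near 0.1 through the latter. She should run both cones at 0.4, 0.5 and 0.6 with matched initial conditions, and interpret only a difference that persists across that range.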